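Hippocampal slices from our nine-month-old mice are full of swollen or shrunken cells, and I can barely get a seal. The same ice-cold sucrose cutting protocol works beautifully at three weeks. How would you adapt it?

I'd switch to NMDG protective recovery, following Ting and colleagues (2018), which limits sodium entry and swelling in adult neurons.

- Under deep anaesthesia, perfuse transcardially with 25 ml of chilled, carbogenated NMDG-HEPES ACSF (pH 7.3 to 7.4, 300 to 310 mOsm) containing fresh ascorbate, pyruvate and thiourea.
- Remove the brain within a minute and cut 300 µm slices in the same solution.
- Recover in it at 34 °C, using their age-specific sodium spike-in schedule, or for just 10 to 12 minutes without it.
- Hold in room-temperature HEPES ACSF for an hour, then patch at least 50 µm deep.

If cells still look poor, check the blade's vertical vibration. For LTP, try your sucrose solution with transcardial perfusion and warm recovery first, since NMDG may alter plasticity.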